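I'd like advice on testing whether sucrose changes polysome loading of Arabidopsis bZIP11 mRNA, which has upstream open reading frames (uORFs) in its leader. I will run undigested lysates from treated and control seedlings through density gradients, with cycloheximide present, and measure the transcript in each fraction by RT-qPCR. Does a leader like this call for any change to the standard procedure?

No change is needed. The concern with uORFs arises in Ribo-seq, where selecting 27–36 nt fragments removes short footprints and probably understates uORF occupancy somewhat. Their abundance depends on the lab, so people sequencing footprints should check their own libraries. Your lysates are undigested, and the mRNA sediments intact with its ribosomes, whatever length each protects.

Add equal spike-in RNA to every fraction before extraction, normalize to it, and express each fraction as a percentage of the transcript's total. Compare treatments across biological replicates, alongside a control transcript. Run the gradients as planned.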